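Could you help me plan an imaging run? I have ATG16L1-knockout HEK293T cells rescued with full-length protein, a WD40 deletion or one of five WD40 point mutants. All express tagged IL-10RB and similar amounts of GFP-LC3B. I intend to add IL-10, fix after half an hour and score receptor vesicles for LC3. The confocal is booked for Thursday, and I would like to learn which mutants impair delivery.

Add a bafilomycin A1 pretreatment. IL-10 alone gives so little IL-10RB/LC3 overlap that all seven lines could look alike. The encounter is probably brief, and slowing trafficking and degradation lets it accumulate. Although bafilomycin blocks V-ATPase-driven lipidation, which also needs WD40, this receptor's WD40-dependent overlap shows up under the drug.

1. Give every line 75–100 nM bafilomycin in complete medium for one to two hours.
2. Add warm medium containing the drug and 50 ng/ml IL-10, and fix at 30 minutes.
3. For each cell, divide LC3-positive receptor vesicles by all receptor vesicles. Report the total too, since WD40 loss lowers it.
4. Include a drug-only well and shift one channel to estimate chance overlap, because ordinary autophagosomes also build up.
5. Score each mutant as (mutant − deletion)/(full-length − deletion).

The evidence is limited and these timings are starting points. Before Thursday, try them on the full-length and deletion lines, and keep the shortest exposure that clearly separates the two. If none does, do not rank the mutants.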